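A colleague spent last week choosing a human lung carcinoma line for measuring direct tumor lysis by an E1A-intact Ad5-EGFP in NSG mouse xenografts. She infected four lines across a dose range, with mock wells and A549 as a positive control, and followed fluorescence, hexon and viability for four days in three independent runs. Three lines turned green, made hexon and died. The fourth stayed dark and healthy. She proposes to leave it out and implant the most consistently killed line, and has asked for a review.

Her selection is sound. Discarding a dark line is risky when mouse tumors are being chosen for immune studies, because a stalled infection can still produce E1A, raise MHC I and CD80, and accompany a response that depends on T cells. E1A expression should decide in those projects.

This experiment measures direct lysis in NSG mice, which lack functional T, B and NK cells. It needs a tumor that supports late viral expression and is killed, and she measured both. Finding E1A in the fourth line would not make it suitable, so an extra blot would not change her choice.

She should proceed as planned. For each line, she should divide background-subtracted viability by its mock value, plot that against dose, and confirm that her preferred line is reproducibly killed at a low dose. After checking that it engrafts, she can randomize mice with established tumors to vehicle or virus and follow tumor volume and tissue hexon. Her report should describe the excluded line as showing no detectable oncolysis under the conditions tested.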